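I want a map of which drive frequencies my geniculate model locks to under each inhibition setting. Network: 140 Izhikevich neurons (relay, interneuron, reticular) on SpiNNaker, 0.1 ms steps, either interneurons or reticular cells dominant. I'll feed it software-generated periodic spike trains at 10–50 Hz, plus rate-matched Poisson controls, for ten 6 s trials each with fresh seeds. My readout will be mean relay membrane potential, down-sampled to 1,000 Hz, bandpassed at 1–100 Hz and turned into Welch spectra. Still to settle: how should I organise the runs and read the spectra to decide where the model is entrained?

Perfectly periodic spike trains contain harmonics, and their synaptic potentials put peaks in the relay spectrum even when relay spikes do not lock. A sensor viewing real flicker would add jitter and could change those peaks. That would matter for predicting responses to light, but my question is how inhibition changes the response to a defined drive. Both settings receive identical trains, so software input suits the purpose.

I'll cross both inhibition settings with 10–50 Hz in 2 Hz steps, running ten periodic and ten Poisson trials per combination. Seeds will be fresh for each trial but paired across settings. After discarding the first second, I'll low-pass before down-sampling and use 2 s Hann windows with 50% overlap, giving 0.5 Hz bins.

For each trial, I'll measure power at the drive frequency relative to nearby bins and compare it with the matched Poisson value, treating trials as replicates and correcting across frequencies. Harmonics and subharmonics get separate entries, remembering that the filter attenuates peaks near 100 Hz. I'll also calculate phase consistency with the input, and save relay spikes to obtain vector strength and spikes per cycle.

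A condition counts as entrained when its peak exceeds the Poisson control and its phase stays stable, with spike timing distinguishing 1:1 locking, cycle skipping and subthreshold following. The result will be one frequency map per inhibition setting, refined to 1 Hz at the boundaries.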